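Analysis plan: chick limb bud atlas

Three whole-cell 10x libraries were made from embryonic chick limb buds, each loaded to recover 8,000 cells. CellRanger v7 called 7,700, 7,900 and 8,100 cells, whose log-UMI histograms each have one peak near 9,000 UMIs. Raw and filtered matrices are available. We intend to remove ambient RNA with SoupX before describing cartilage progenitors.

Droplet counts combine a cell's own transcripts with RNA released into the suspension during dissociation. SoupX learns the ambient profile from empty droplets and estimates its contribution from markers appearing in clusters that should lack them. That estimate can be inflated when the caller accepts many near-empty barcodes, which shows up as calls far above expected recovery together with a separate low-UMI peak.

Here the calls match loading, and every histogram has a single peak. We will therefore use the automatic calls, with no reason to rerun using `--force-cells`.

For each library, we will cluster the filtered matrix and supply SoupX with those counts, the cluster labels and the complete raw matrix. We will run `autoEstCont` and inspect the result against the 0–10% commonly seen in whole cells. If it is reasonable, we will apply `adjustCounts` and check that haemoglobin transcripts diminish in mesenchyme while remaining strong in red cells. The corrected counts will then go through routine quality control and annotation of the cartilage progenitors.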